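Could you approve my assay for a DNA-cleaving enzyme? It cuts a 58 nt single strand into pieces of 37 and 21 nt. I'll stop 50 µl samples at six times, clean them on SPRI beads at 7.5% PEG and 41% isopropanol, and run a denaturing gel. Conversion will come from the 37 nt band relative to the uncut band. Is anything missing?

Your reaction changes a physical property of the molecule just before a step that keeps only part of the sample. If retention depends on that property, the altered molecules can vanish from the measurement. Protein biochemists see this when standard crosslinker doses send most of a fragment of the protein FMRP into a discarded pellet, probably by tying it into large networks.

In your assay, cutting moves DNA into the supernatant. At 41% isopropanol, the beads retain about 80% of a 58-mer and only around 11% of a 37-mer. A reaction that is half complete would look about 12% complete, and you would judge the enzyme sluggish.

Short strands need more alcohol, and 37 nt calls for at least 51%. Give each sample 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol, which should recover about four-fifths of that product. Before the time course, measure recovery of substrate and product separately in your stopped reaction buffer, then check an equimolar mixture on the gel. Divide each band's amount by its fractional recovery before calculating conversion.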